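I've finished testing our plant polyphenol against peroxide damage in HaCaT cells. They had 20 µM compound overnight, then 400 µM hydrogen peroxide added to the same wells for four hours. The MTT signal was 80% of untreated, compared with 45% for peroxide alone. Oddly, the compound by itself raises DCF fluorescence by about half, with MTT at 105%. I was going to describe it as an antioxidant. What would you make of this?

I suspect your compound is a mild pro-oxidant that preconditions the cells. Many polyphenols generate peroxide in medium, and overnight exposure can induce Nrf2-driven defenses. That would explain both the DCF rise and the protection. However, the compound was still present during the challenge, so it could also have scavenged peroxide, chelated iron or reduced MTT directly.

I'd separate these as follows:

1. Wash out the compound, add peroxide in fresh medium, and measure survival by ATP or cell counts. Compare this with compound added only during the challenge. Protection that survives washout favors adaptation.
2. Run cell-free wells with compound and each assay reagent to check for interference. The 105% MTT result makes a large artifact unlikely, but DCF is easily misled.
3. Measure HO-1 and NQO1, using about six hours for mRNA or overnight for protein. If they rise, test whether Nrf2 knockdown removes the protection.
4. Include about 100 U/mL catalase during pretreatment, washing thoroughly before the challenge, with a catalase-only control for carryover. Lost protection implicates peroxide generated in the medium.

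Start with the washout, and keep the medium's pyruvate content constant because it consumes peroxide. For now, I'd write that the compound "attenuated the peroxide-induced loss of MTT signal in HaCaT cells" and hold off on calling it an antioxidant.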